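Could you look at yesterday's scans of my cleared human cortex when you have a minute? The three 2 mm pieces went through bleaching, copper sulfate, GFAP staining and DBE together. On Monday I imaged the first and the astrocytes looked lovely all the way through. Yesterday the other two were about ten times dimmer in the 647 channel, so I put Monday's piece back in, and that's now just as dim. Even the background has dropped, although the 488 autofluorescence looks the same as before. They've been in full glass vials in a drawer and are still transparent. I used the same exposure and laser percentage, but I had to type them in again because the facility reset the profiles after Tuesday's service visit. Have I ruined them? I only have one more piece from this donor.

You almost certainly haven't ruined them. My best bet is that the 647 imaging path changed at Tuesday's service. A known good piece dimmed along with its background, the other two were dim on their first imaging, and 488 is unaffected. Alexa 647 and similar dyes normally last months in DBE.

I'd check these in order:

1. Compare Monday's metadata with yesterday's. The reset may have selected a different emission filter, laser line, attenuator, camera gain or bit depth. Check binning, sheet width and one versus two sided illumination too, and compare raw counts rather than display brightness.
2. Ask the facility to measure red laser power at the sample and check its alignment. The same percentage can deliver far less light after servicing.
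3. Image far red beads or another user's sample with a known brightness. If that is dim too, it's the microscope. Looking at your piece on another microscope is also a useful check.

Only if the instrument passes would I suspect fading, from residual copper or peroxides in the DBE. In that case, move the pieces to fresh, peroxide-free DBE, and try rehydrating and restaining one.

Meanwhile, keep them in the dark and leave your last piece untouched. Send the facility Monday's and yesterday's scans of the same piece, since that is exactly the comparison the engineer needs.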